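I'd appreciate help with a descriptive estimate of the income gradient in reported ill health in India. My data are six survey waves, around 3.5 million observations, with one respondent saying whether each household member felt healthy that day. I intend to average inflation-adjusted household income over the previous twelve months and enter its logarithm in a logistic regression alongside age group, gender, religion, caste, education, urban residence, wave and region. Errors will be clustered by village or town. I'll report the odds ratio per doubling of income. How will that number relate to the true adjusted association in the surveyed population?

My first question is whether one slope can represent the whole income range. Taking logarithms already allows each extra rupee to matter less as income rises. A remaining threshold or plateau would make the coefficient a weighted average of local slopes, which is still a valid descriptive summary. To make it seriously misleading, I'd need a substantial reversal across a well-populated part of the distribution. Nothing here suggests that, and a spline would readily show the shape with this much data.

I also consider measurement. Noisy income tends to flatten a slope, but averaging twelve months removes much of the transient variation, so I'd expect only modest attenuation. Richer and poorer respondents may judge health differently, but your outcome is reported ill health, so those differences belong to the association you are describing.

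I therefore expect your number to be a close, precise estimate of the overall adjusted association in the surveyed population, with village or town clustering also covering dependence within households. With natural logarithms and ill health coded as one, report exp(0.693 × coefficient), applying survey weights if sampling was unequal. It describes the average change in the odds of reported ill health per doubling of income, without implying causation.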